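Dear colleague,

An electrode grid is meant to tell us how fast a wave crosses the brain, from its arrival time at each contact. With widely spaced contacts, convoluted waves seem faster than they are, probably because opposing local delays average out. Two conditions can even swap places in a speed ranking, although the equipment is identical.

What I take from this is that treating groups identically doesn't make a comparison fair, if they differ in something else to which the measurement responds. Now consider your project.

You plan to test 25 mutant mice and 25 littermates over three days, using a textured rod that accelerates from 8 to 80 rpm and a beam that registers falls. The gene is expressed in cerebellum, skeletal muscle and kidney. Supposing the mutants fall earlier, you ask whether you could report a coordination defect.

Your measurement also responds to a second trait, and an advantage in that trait will look like an advantage in the first. Fall time is your apparent speed, and holding on is your hidden convolution. A mouse that can no longer keep up may grip the rod and ride it around. With the gene active in muscle, your mutants might walk normally, ride less and be wrongly described as uncoordinated. Earlier falls alone would establish only reduced rotarod performance.

Happily, your hidden trait is visible to a camera. Record the first full passive rotation, the number of rotations and the fall, all in the same trial. Don't stop at the first rotation, or a real difference may vanish. If the mutants stop walking sooner, coordination is a reasonable interpretation. If the gap opens afterward, with fewer rotations, describe reduced ability or motivation to hold on.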